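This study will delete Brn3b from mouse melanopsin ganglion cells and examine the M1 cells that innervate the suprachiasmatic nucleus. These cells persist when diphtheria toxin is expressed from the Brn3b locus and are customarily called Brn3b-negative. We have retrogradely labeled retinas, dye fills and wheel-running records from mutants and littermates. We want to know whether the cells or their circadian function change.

We will first quantify Brn3b mRNA in traced control cells as in situ intensity minus background, checking specificity against knockouts. Expression too weak to kill through toxin may still shape a cell. If transcript is present, we predict smaller somas and simpler arbors in matched retinal regions, continuing the decline from M4 through M2 to below normal M1 values. We also expect entrainment to persist but weaken, so we will compare periodogram peaks, light-phase activity fractions and onset variability. Prior evidence is limited, so a pilot will set expected magnitudes.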